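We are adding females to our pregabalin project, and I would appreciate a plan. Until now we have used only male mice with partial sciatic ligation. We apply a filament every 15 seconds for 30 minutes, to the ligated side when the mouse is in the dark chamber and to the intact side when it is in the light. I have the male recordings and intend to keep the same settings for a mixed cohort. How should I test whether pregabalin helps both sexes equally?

Start by establishing that your settings make vehicle-treated females avoid the dark. Success in males does not guarantee this, and neither does matching total light time. Without avoidance to suppress, pregabalin would seem inactive in females however well it relieved pain.

Run a pilot in each sex, including sham and unstimulated controls. Plot light occupancy in five-minute intervals, and take each animal's final percentage minus its initial one. Injured vehicle animals should favor darkness overall but progressively leave it. Judge this by their average change, its confidence interval and the proportion increasing.

If females do not shift, try a stronger filament, more frequent touches or prior training confined to each chamber. Support for both the sex difference and these remedies is slim, so validate any revision in your injury model.

Size the main cohort from pilot variability, and repeat the control check there. Compare pregabalin-minus-vehicle differences between sexes only if both pass. Otherwise, report the failing sex as inconclusive, alongside its withdrawal thresholds, and keep it in the project.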